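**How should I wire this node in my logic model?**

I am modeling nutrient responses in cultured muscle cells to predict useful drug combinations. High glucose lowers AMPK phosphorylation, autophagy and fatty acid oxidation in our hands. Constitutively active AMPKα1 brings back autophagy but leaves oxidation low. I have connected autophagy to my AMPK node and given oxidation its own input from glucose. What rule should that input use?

**Best answer**

This pattern can appear whenever two isoforms split the work and only one is replaced. AMPK has two catalytic isoforms, and α2 may still be suppressed in your rescued cells. If it controls oxidation, your model will wrongly predict that AMPK activators cannot restore that output.

Mark the edge as unresolved, and check that both isoforms are expressed and inhibited. If so, silence α1 and α2 individually, confirm that each knockdown spares the other, and assay both outputs. Silence them together if neither matters alone. Also see whether two unrelated AMPK inhibitors lower oxidation in normal glucose. To test shared upstream control, deplete LKB1 and ask whether that mimics high glucose and blunts any further response, bearing in mind that LKB1 activates other kinases too.

If the evidence converges on α2, split the node and provisionally make oxidation follow α2. Test that rule with active α2 in high glucose. Keep your separate input if verified inhibition of both isoforms leaves oxidation unchanged, or restoring both fails. Meanwhile, simulate both wirings.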